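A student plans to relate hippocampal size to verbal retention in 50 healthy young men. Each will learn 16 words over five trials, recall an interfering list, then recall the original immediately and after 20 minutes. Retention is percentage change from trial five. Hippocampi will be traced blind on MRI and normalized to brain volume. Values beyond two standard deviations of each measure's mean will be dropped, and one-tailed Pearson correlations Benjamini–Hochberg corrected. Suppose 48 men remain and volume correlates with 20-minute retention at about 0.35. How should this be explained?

The result means that, among healthy young men, those with larger hippocampi relative to brain size tend to retain somewhat more of what they have learned after 20 minutes. Volume accounts for about 12% of the variation in retention.

This makes biological sense because the hippocampus supports the storage and retrieval of new episodic memories. Scoring retention against trial five largely separates forgetting from initial learning, normalization allows for overall brain size, and blind tracing keeps memory scores from biasing the measurements.

Could a few unusual men have produced the correlation? To dominate a sample of 48, they would need extreme values, and those beyond two standard deviations have already been removed. Even a man at that limit on both measures has modest influence: removing him would lower 0.35 to roughly 0.29. Someone far from the line but average in volume would mostly weaken the correlation. A few influential points are therefore an unlikely explanation.

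The one-tailed p value is about 0.007 before correction, which would survive Benjamini–Hochberg adjustment across a handful of tests. The 95% confidence interval runs from roughly 0.07 to 0.58, so the strength of the relationship is only loosely estimated. The student should report a modest positive association, consistent with the hippocampus's role in delayed recall, without claiming that greater size causes better memory.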